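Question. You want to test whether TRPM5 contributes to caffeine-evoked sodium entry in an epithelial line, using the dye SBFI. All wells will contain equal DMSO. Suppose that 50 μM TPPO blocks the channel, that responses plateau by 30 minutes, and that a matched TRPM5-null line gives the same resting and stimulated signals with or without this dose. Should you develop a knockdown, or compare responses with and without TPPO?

Model answer. Solvent effects are the familiar worry, but DMSO is matched throughout.

More serious is that one option defines a protein's contribution by what a drug removes, which misleads whenever the drug also moves the readout by another route. In binding assays, for instance, an unlabelled competitor can displace a peptide-bearing antibody fragment even from cells thought to lack its receptor. In HGT-1 gastric cells, 500 μM TPPO raises the SBFI signal by itself, possibly through other channels, hiding a TRPM5 contribution that knockdown reveals.

That error requires an action independent of TRPM5. Here the null line is indifferent to the working dose, both at rest and during stimulation, so the requirement isn't met.

Use TPPO at 50 μM. Measure the caffeine response with and without it at 30 minutes, and take a reproducible reduction as evidence that TRPM5 contributes.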